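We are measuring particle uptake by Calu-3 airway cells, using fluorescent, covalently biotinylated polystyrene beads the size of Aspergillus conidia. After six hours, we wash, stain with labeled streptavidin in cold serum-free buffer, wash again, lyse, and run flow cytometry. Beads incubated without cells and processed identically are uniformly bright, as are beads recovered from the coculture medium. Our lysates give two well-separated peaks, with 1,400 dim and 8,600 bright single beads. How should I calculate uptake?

Count the dim beads as internalized, which gives 100 × 1,400 / (1,400 + 8,600) = 14%.

This kind of calculation goes wrong when coculture changes how an external particle stains. Living Aspergillus conidia can stain weakly with calcofluor while outside epithelial cells, probably because their germination stalls. Cell-free controls then exaggerate uptake, and position has to be scored in confocal z-stacks with a host membrane label.

Your particles are polystyrene with covalently attached biotin. They have no metabolism to suppress and no wall that must develop before it binds the stain. The bright beads from the coculture medium and the separate peaks both support the ordinary reading, so your cell-free reference is suitable.

Continue to select single beads by scatter and their own fluorescence, and place the streptavidin gate in the gap between the peaks. Apply that gate to every well, average the wells within each experiment, and summarize across independent experiments. Describe the result as a percentage of cell-associated beads, because unattached beads were washed away.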